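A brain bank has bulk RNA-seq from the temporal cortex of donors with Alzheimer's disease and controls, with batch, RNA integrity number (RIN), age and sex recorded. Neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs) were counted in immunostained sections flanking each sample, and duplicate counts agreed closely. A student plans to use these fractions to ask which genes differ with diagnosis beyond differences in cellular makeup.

**1. When is an OPC covariate suspect in cortex?**

It is suspect when inferred from published markers in the bulk RNA. BRETIGEA's OPC markers correlate with one another at only about 0.1 in aged cortex, so the score depends on which genes are picked. Such scores need checking by pairwise marker correlation and random marker resampling, and OPCs are usually dropped.

**2. Does that concern apply to this student?**

No. Her fractions come from reproducible counts of stained cells. No marker expression was summarized to obtain them, so there is no gene list to resample. She can keep OPCs as planned.

**3. What should she fit?**

She should model expression that has not already been corrected for covariates. If the six fractions sum to one, she omits one as the reference, here neurons:

`~ diagnosis + batch + RIN + age + sex + astrocyte + microglia + oligodendrocyte + endothelial + OPC`

The diagnosis term describes differences at equal composition, although it does not reveal which cell type changed its expression.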